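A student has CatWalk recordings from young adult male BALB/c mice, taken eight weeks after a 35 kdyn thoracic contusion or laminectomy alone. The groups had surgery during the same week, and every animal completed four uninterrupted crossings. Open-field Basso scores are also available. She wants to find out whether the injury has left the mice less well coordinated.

**1. Most people would first compare regularity index between the groups. Is that appropriate?**

Yes. The index is 100 × 4 × normal step sequence patterns / total paw placements. It can reveal lost coordination when uninjured animals step in a mostly orderly way.

**2. When would that choice mislead, and does the concern apply to her?**

It misleads in A/J mice, which score near 50% and have abnormal print positions without any injury. A mild contusion may add little to that, so their preferred readouts are time on only the forepaws or only the hindpaws, followed by time on all four. Her mice are BALB/c, whose normal stepping is regular enough for a decline to show. She can keep the usual measure.

**3. How should she complete the analysis?**

She should average the four crossings for each animal and run a two-sided comparison against her own shams, reporting the difference and its confidence interval. Print position and diagonal support are reasonable supporting outcomes. As usual, she should check walking speed and agreement with the Basso scores.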